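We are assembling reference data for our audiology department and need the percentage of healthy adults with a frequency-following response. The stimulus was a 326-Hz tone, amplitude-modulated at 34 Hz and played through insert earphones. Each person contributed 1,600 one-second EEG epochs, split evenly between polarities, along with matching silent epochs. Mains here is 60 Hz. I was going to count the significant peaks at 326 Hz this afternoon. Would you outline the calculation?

That quick count could understate your percentage by labeling healthy responders as negative. The sound also has sidebands at 292 and 360 Hz, and some people's only detectable response lies at a sideband. Because 360 Hz coincides with a mains harmonic, your targets are 292 and 326 Hz.

For each adult, subtract one polarity average from the other and compute the one-second spectrum with no padding. At both targets, calculate power divided by the mean power of 20 flanking bins, avoiding 300 Hz and any other response frequencies. Count the person when either value tops 4.05, the F(2, 40) threshold for 0.025 per test. Divide that count by the number tested, and show how many qualified through 292 Hz alone.

The percentage may rise by a few points or not at all, as the supporting evidence is sparse. Verify your rule by scoring the silent data identically, and use a clamped-tube run to check for leakage at both frequencies. For anyone failing both tests, inspect noise and retained trials, then report "not detected" without implying a disorder.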